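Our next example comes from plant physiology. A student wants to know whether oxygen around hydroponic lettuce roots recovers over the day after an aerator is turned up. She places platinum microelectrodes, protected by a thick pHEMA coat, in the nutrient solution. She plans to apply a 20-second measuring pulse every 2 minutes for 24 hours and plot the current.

She should read hourly, keeping the total pulse count low. Under thick pHEMA, frequent pulsing can swell the current even when oxygen has time to return. Her schedule could add more than half in a day, producing a convincing false recovery, whereas hourly readings should add a few percent. For the shortest acceptable interval, multiply the run length by 0.1% per pulse and divide by the percentage drift she can tolerate. That rate is tentative, so she should first check it for a day in protein-free buffer at constant oxygen and temperature.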